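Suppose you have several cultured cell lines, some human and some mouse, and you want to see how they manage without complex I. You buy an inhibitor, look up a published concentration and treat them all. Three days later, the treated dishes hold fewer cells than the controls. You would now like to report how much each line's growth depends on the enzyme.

What have you shown so far? Only that the drug slows growth, which a partial block can do too. Full blockade with BAY 87-2243 may take around one micromolar in a human line and twenty in a mouse line. With EVP 4593, the gap may be just twofold. Their binding sites might explain this, but that is unproven, and too few lines are characterized to blame species alone.

So titrate in every line, and measure oxygen consumption. Follow the inhibitor with oligomycin, an optimized dose of FCCP, and then rotenone plus antimycin A. Why uncouple? Because cells can lose basal respiration and still have capacity left. Take the last reading away from the FCCP reading, divide treated by vehicle, and pick the first dose at which you get about zero.

Now you may object that twenty micromolar sounds dirty. Test it. Give that dose to isogenic complex I knockouts for three days, with pyruvate and uridine. If they fall behind their vehicle controls, your drug is hitting something else. If they keep pace, you have evidence of specificity.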